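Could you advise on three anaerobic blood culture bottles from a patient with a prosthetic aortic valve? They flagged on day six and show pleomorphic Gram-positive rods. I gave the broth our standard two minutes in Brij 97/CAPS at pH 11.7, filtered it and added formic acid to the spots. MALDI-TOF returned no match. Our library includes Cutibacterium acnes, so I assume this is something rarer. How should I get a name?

Excluding C. acnes now could dismiss the real cause. Despite its thick wall, it reportedly lyses in this buffer and is lost during filtration, as Neisseria meningitidis often is. Formic acid cannot extract missing cells.

Subculture untreated broth anaerobically and identify the colonies. Experience differs between laboratories, so test the isolate too. Give equal blood-free portions two minutes in buffer or saline, filter, and compare spectra and microscopic counts. If only the buffer portion fails, keep using colonies for this species. Check other targets individually, whatever their wall type.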